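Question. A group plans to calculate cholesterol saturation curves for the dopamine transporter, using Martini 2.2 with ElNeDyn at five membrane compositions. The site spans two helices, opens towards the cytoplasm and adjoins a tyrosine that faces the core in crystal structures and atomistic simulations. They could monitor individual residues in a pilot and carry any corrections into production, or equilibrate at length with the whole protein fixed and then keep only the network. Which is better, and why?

Model answer. The second plan imposes the correct shape temporarily, then measures while only part of that shape is enforced. Careful preparation cannot keep a freed component in a position that the model disfavours. It can relax elsewhere, in every run, while the enforced part remains convincing.

Here the enforced part is the backbone. Once released, the tyrosine can swing into the membrane and considerably alter cholesterol binding without raising backbone RMSD. Obstruction should lower occupancy and make the affinity appear too weak, although new contacts could do the reverse. A smooth saturation curve would not expose either error.

The first plan is better, because groove-lining side chains must be checked against the atomistic structure before occupancies are trusted. The group should track a tip-to-core distance for each bulky residue over a few microseconds. Only those that flip artificially should be restrained, using an internal distance or dihedral so that the protein can still tilt and diffuse. Each system should restart from the correct orientation, with stiffness tuned to match the atomistic behaviour. The restraint must then stay on throughout equilibration and production at all five compositions.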